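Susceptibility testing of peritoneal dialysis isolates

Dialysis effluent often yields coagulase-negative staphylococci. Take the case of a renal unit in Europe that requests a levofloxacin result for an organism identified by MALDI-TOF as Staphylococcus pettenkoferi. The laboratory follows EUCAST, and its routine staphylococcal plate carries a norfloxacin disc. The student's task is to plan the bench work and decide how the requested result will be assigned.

Inhibition zones form as a drug diffuses into a growing lawn, so their size depends on species, growth rate and inoculum as well as resistance. S. pettenkoferi typically gives norfloxacin zones near 36 mm, and levofloxacin-resistant isolates can give zones in the low to mid 20s, comfortably passing the 17 mm screen. A pass therefore does not exclude resistance. Nor is zone size a validated way to pick isolates for further testing.

Measure the levofloxacin minimum inhibitory concentration (MIC) on every isolate of this species for which the drug will be reported. Subculture twice on trypticase soy agar with 5% sheep blood at 37°C for 48 hours, and prepare a 0.5 McFarland suspension in 0.9% NaCl. Run broth microdilution alongside the disc test on Mueller-Hinton agar, recording the diameter. If the disc passes but the MIC indicates resistance, recheck with a levofloxacin gradient strip.

Issue the renal unit's result from the MIC: resistant above 1 mg/L, or susceptible at increased exposure above 0.001 up to 1 mg/L.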